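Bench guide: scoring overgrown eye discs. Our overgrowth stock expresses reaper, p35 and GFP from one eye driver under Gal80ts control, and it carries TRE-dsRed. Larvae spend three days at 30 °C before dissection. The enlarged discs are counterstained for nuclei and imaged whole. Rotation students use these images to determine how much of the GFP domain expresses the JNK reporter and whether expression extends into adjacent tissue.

Most people would simply threshold the red channel and overlay it on GFP, and that is correct for this stock.

1. Confirm the genotype. When cells complete apoptosis, prolonged induction can erase their reporter signal and leave only survivors labeled. That is when a pulse and recovery of about 6 h each are worth trying. Here p35 keeps the cells undead, so they hold on to reporter expression.
2. Dissect at three days as usual. Overgrowth needs that time, and the few hours required to produce visible reporter have long since passed.
3. Set the threshold using equally warmed discs that express p35 and GFP without reaper. This accounts for background fluorescence and normal reporter activity.
4. Divide the area positive for both dsRed and GFP by the total GFP area. Using a fraction allows comparison between discs of different sizes.
5. Measure dsRed outside GFP separately, working in single optical sections because folds overlap in projections. Report both measurements as the distribution of reporter expression on day three.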